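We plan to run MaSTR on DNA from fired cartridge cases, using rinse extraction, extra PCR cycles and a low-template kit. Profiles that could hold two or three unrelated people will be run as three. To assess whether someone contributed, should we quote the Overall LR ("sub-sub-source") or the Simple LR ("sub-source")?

You are entering a guess as a constant, and fits accommodate bad constants by distorting something else. In molecular simulation, understating the noise makes a fitted energy curve chase meaningless bumps.

Your fit may have to furnish an imaginary third donor. That probably gives outsiders more chances to match under Simple, which doesn't track position between loci. With good DNA, overcounting by one puts non-contributors above 1 on Simple, falsely suggesting inclusion, but below or near 1 on Overall. For your traces, that is a suspicion to test.

Quote Overall, whatever its label suggests. It averages whole-profile likelihood ratios over positions, so it answers your question. Run both counts, and first compare both statistics for non-contributors on known low-template mixtures, at the true count and one either side.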